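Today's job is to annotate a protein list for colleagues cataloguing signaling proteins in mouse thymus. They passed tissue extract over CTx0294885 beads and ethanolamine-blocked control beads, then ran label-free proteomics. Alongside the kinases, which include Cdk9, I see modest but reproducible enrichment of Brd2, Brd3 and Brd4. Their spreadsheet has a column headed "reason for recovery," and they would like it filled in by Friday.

A quick entry of "Cdk9 partners" would hide three possible targets. Broad-spectrum beads collect Cdk9 regardless, and Brd2 and Brd3 lack the tail through which Brd4 recruits it. Their joint enrichment points toward the conserved acetyl-lysine pockets, which kinase inhibitors can occupy without resembling acetyl-lysine. I will enter "putative direct binder, probably through its bromodomains; indirect capture not excluded" for each. For this ligand the evidence is only enrichment, so I will request competition. Direct binders should be displaced by a BET inhibitor yet remain when MgATP displaces Cdk9.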